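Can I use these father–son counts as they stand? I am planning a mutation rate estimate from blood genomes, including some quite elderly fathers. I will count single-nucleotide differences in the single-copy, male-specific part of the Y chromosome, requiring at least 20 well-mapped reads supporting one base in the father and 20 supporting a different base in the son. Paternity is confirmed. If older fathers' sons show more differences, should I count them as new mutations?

Yes. Parental blood inflates de novo counts when a heterozygous parent's cells lose the transmitted allele, leaving only the other allele visible. Inherited variants then look new.

Your sites are single-copy Y sequence, so the father has no second allele to be left behind. Losing Y from blood cells reduces his coverage, but cannot give 20 good reads of a different base.

Count the differences as new mutations, divide by the callable bases summed across pairs, and model the rate against paternal age as usual.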